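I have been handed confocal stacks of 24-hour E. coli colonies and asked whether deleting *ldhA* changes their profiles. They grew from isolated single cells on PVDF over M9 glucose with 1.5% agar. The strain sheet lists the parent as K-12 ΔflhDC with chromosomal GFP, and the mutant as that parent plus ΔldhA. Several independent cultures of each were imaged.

Can I average these around their centers? That becomes unreliable when flagellated cells move across the filter and distort the colonies, which happens even over hard agar. With a motile parent, I would ask for a *fliC* deletion first.

Both of these strains lack *flhDC*, however, so they cannot switch on flagellar genes. Deleting *fliC* would add nothing. I will use the existing stacks, trace each outer surface, make my usual check of the outlines, and average radially. Then I will compare height, diameter and slope across the independent cultures.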